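Can a gentle measurement change what it measures? Yeast researchers follow clumps of the protein Sup35 by adding a tagged fragment of it. Even at natural expression levels, this tracer can erase a mutation's effect on clump size, possibly by attracting the machinery that breaks clumps apart.

In the mould Aspergillus, the fluorescent marker Lifeact reveals cables of the structural protein actin. At moderate expression it also stabilises them, making them long and sluggish while the colony grows normally. In both cases, the tool touches working machinery and resets it without obvious harm.

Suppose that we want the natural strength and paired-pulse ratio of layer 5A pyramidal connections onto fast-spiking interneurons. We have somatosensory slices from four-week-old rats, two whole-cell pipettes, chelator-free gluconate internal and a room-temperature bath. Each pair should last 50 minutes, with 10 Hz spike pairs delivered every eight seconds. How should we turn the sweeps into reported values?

Here the tool is the pipette solution, which exchanges with the cytoplasm, and the machinery is the synapse. The direction of change has to be learned by experiment: presynaptic dialysis appears to raise release probability. EPSPs nearly double over 20–30 minutes, failures become rarer and the ratio falls. A grand average would overstate strength and could miss facilitation.

Unlike an expressed marker, dialysis begins at a known moment, so sort the data by exposure. Note each cell's break-in time, average amplitudes in five-sweep bins, and normalise to the last ten minutes to find the plateau.

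Locate the drift directly, because related synapses are poor guides: the layer 2/3 equivalent stays stable. Hold an interneuron for at least 45 minutes and patch a fresh pyramidal partner, then do the reverse separately. Only a fresh pyramidal cell should restart the growth. Report early and plateau values separately, treating the early ones as probably closer to the intact synapse.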